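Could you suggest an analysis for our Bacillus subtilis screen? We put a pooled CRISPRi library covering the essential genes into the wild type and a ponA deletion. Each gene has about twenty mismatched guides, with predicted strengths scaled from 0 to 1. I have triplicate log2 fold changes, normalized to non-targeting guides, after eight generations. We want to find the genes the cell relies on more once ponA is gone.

Most people would start by ranking the area between each gene's two fitness curves. Do that, but expect it to miss some already sensitive genes that become more sensitive. Their curves bottom out together, leaving only the weakest guides to distinguish the strains.

Fit fitness f against strength without forcing it through the origin, and also calculate f_mutant(0) − f_wildtype(0) for every gene. Negative values indicate greater dependence in the deletion. Bootstrap both scores, adjust for false discoveries across both sets of tests, and report the union of the hits. A hit at zero strength need not pass any area cutoff.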